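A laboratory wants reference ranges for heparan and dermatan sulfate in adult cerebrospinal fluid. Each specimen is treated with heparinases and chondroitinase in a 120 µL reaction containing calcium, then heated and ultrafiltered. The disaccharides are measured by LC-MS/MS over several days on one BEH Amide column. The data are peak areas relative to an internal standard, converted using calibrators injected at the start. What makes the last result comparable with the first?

Bring each finished digest to 2.5 mM EDTA before heating. The reason follows from how areas become concentrations.

Isomeric disaccharides share a mass and often fragments, so their measurement depends on separation. Approximately, measured area = A + fB, where A is the target's area, B is its neighbor's, and f is the fraction of that neighbor integrated with it. As resolution declines, f grows and results can rise.

Neither heating nor ultrafiltration removes dissolved calcium, so every injection delivers some. Even near 0.1 mM, unchelated calcium is suspected of rapidly degrading BEH Amide separation. The enzymes use calcium, so chelation must follow digestion, with EDTA exceeding all calcium and magnesium, including the specimen's.

Adding volume v of stock at C mM to digest volume V requires Cv = 2.5(V + v). Hence v = 2.5V/(C − 2.5), or 3.1 µL of 100 mM stock here.

Filter leachates also reach the instrument, so choose regenerated cellulose over polyethersulfone or polypropylene plates, which can contribute PEG-like peaks.

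Only one laboratory's experience supports the column protection. Verify stable resolution by reinjecting a pool throughout.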